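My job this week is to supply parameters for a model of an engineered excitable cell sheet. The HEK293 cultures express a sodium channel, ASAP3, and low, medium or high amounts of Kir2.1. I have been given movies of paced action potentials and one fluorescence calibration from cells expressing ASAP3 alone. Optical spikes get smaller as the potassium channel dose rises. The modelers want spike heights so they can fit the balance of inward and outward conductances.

The variable we changed is Kir2.1 expression, and the calibration cells had none added. That channel can cut ASAP3's response by about half and move its midpoint positive without passing any current. Smaller flashes therefore need not mean smaller action potentials. If I use the supplied curve, the model will explain lost sensor gain with incorrect conductances.

Before fitting anything, I need a calibration for each dose. I will clamp isolated cells from every condition between −120 and +80 mV, with sodium current blocked, normalize to −120 mV and fit individual Boltzmann curves. Taking ΔF = F(−120) − F(+80), I will calculate loss as 1 − ΔF(with channel)/ΔF(alone) and plot ΔF against inward current density. Suppression that persists with nonconducting Kir2.1-V302M would rule out clamp error as the explanation.

Then I can convert each movie with its matched curve, anchored to a measured resting potential, and check some spike heights electrically. Where curves are almost flat, I will request electrode recordings or new movies with rEstus2s-A79W, after confirming that it is fast enough.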